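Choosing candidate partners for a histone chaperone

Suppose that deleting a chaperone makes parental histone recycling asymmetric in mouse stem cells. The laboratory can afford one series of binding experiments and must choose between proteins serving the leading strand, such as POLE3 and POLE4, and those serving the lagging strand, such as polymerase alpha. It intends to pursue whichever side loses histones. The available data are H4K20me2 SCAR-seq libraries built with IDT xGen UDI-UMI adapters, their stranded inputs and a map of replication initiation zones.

The whole choice rests on the sign of the partition score, and that sign depends on library preparation. Generic Y-adapter geometry suggests that read 1 represents the nascent strand, but xGen UDI-UMI libraries are reported to yield its complement. The conventional calculation would therefore send the laboratory to the wrong side of the fork.

Take F and R as the smoothed, input-subtracted signals from fragments whose read 1 maps forward and reverse. Provided that the software has not already exchanged them, compute **(R − F)/(R + F)**. A profile that rises from negative on the left of initiation zones to positive on the right means that parental histones favour the leading strand. The lagging side is then relatively depleted, making its proteins the first candidates. The opposite profile points to the leading side.

Because the inversion is supported only by a methods note citing the manufacturer, verify it before ordering reagents. H4K20me2 from MCM2-2A cells, prepared and analysed identically, must show leading-strand bias. Agreement between replicates is no substitute, since all would share the error.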